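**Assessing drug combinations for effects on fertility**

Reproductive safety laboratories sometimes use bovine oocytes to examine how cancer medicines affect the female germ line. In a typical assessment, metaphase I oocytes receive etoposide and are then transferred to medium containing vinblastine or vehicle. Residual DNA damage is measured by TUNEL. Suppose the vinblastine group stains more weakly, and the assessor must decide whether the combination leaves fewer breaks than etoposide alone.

The telling detail is that vinblastine removes microtubules while damaged chromosomes are recovering. In mouse oocytes, recovery in nocodazole disorganises damaged bivalents and lowers TUNEL despite persistent breaks, probably by obstructing the labelling enzyme. Whether cattle oocytes in vinblastine behave similarly must be tested, or a harmful combination could appear protective.

Prepare undamaged, freshly damaged and recovered samples with and without vinblastine. The sample recovered in the drug matters most, because neither spindle loss alone nor staining immediately after damage would be expected to expose the fault. Compare bivalent shape and SMC3 and SMC4 axes before reading intensities.

Measure parallel samples by alkaline comet assay, which lyses the cells and needs no labelling enzyme. Add neutral comets for conclusions specific to double-strand breaks. Express the residual signal in each assay and replicate as (recovered − undamaged)/(freshly damaged − undamaged).

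Report fewer breaks only if the comets concur. Persistent tails with disordered, faintly labelled bivalents indicate missed damage. Where structure is preserved and the assays agree, TUNEL remains a suitable readout.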